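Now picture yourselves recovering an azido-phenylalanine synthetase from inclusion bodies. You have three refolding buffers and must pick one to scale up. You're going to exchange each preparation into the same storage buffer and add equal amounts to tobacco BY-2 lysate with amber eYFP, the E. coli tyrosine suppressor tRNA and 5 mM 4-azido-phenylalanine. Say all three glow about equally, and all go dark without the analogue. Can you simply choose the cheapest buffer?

Not yet, because three misfolded preparations could give you that picture. This lysate makes the reporter from that tRNA and analogue without any enzyme from you.

So run wells that get storage buffer instead of synthetase. Blank-correct everything, subtract their signal from each preparation's, and divide by an amber-free eYFP reference. That gain is your evidence of recovered activity. If nothing gains, refolding remains unproven, and you titrate each preparation from zero. Scale up a buffer only when its protein reproducibly outshines the wells with no added enzyme.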